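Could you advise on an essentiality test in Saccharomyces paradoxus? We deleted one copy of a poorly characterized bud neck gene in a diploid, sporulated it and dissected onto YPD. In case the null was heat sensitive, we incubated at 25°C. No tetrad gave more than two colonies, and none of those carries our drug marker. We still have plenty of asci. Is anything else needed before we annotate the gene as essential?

Try a second medium first. So far you know only that the mutant fails on YPD at 25°C, and rich medium is not always the gentlest choice. In S. cerevisiae W303, hof1Δ spores die under those very conditions, yet most grow on synthetic glucose medium at the same temperature. That is one gene in one background, with no known mechanism, so test whether it applies to yours.

1. Make synthetic complete plates with 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose and 20 g agar per litre, plus complete supplements. Omit the drug so that wild-type sisters serve as controls.
2. Divide your asci between synthetic plates and YPD, dissecting directly onto each. Incubate both kinds at 25°C and at a cooler temperature.
3. Allow four to seven days, or longer if tiny colonies are still growing.
4. Score the marker using the medium and temperature on which each colony arose.
5. Divide mutant colonies by wild-type colonies for each condition. Full recovery gives about one.

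Maintain any mutants under the condition with the best ratio, and freeze several promptly. If none appear, report inviability under the conditions tested.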